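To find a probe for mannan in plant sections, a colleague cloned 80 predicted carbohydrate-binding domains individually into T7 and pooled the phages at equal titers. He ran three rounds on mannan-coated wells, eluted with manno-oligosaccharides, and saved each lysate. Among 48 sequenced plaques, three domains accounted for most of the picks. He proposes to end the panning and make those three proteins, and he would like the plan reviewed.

His plan is sound. Three rounds become inadequate when a binder begins extremely rare, as in a large metagenomic library. Net enrichment on glycan wells can be as modest as 10- to 15-fold per round, so a clone at one in 10⁸ needs six or more rounds before plaque picking is likely to reveal it.

This pool, however, contained 80 equally represented clones. Each began at odds of 1:79, and reaching 10% requires odds of 1:9, an increase of only about ninefold. Even modest enrichment achieves that in a round or two. Repeated domains after three rounds are therefore what one would expect, and further panning could discard useful candidates in favor of faster growers.

He should proceed in the ordinary way.

1. Check the reads for each of the three domains to confirm that the insert is intact and in frame.

2. Keep a plaque-purified stock of each, together with the saved lysates.

3. Subclone the domains into an expression vector and purify the tagged proteins. Prepare the tag alone as a negative control.

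4. Test a dilution series of each protein on mannan-coated wells and on wells containing only blocker. Use a multivalent format, such as protein preclustered with an antibody against the tag, because a single binding site may hold too weakly to survive washing. Drop any candidate that shows no mannan-dependent signal, since enrichment alone does not prove binding.

5. Profile the remaining proteins on an array of plant polysaccharides. Elution with manno-oligosaccharides does not establish specificity, and cross-reaction with cellulose would matter in a cell wall probe.

6. Try the most selective protein on sections, with the tag control alongside.

If none proves suitable, he can pick more plaques from the earlier lysates to find other candidates.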